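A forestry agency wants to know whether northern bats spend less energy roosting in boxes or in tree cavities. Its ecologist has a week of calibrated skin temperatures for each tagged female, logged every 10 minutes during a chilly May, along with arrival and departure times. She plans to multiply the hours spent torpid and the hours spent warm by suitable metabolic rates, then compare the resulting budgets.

A skin trace arises as a bat alternates between staying warm and cooling towards roost temperature. The readings form an upper band with a spread of lower values beneath it. In chilly weather, low values can persist for days, and a tag may still read cold at departure.

Both the commonest value and the pre-emergence value can therefore lie far below the warm band. A cutoff derived from either assigns torpid hours to the expensive warm state. This inflates the energy budget most for the bats saving the most, and could distort the roost comparison.

The reference should instead come from the top of the distribution, whatever the hour.

1. Combine all valid readings for each bat, since one day may have no warmth.
2. Set her cutoff to the 80th percentile minus 3°C. A percentile of 34°C gives 31°C.
3. Draw both lines on her trace. Only a fifth of readings exceed that percentile, so it reaches the warm band only if more than about a fifth are warm. This check matters most. Cutoffs in the twenties, or prolonged cold labelled normal, indicate failure. Compare cutoffs between roost types too.
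4. Count runs of at least two readings below the cutoff as torpor.
5. Total their minutes between final return and next emergence, using midnight to midnight when she stays home. Discard days lacking more than 60 minutes.
6. Enter the torpid and remaining warm hours into the budget. Where the check failed, torpid time is a lower bound and expenditure is probably overstated.

The two constants are practical choices without physiological validation. Recalculate the budgets with a higher percentile, different margins and the doubtful bats removed, and see whether daily minimum temperatures support the same roost difference. No percentile repairs an entirely cold record. Firmer thresholds require simultaneous core temperature or metabolic measurements.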